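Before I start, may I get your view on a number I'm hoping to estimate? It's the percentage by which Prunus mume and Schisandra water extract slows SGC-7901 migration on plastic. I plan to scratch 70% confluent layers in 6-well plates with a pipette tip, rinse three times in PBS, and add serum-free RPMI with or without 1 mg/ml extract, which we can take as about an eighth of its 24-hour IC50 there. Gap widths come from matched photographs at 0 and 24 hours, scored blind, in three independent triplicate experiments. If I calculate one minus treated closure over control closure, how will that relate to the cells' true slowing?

Gap width responds to cells moving inward, but also to cells being added or lost, so an extract with no effect on movement could still slow closure by reducing cell numbers. Here, though, serum-free medium limits division over 24 hours, and your dose is low. At an eighth of the IC50, I would roughly expect a 10% deficit in viable cells with a shallow dose-response curve, and only a few percent with a steeper one. That could account for a small apparent inhibition, but hardly for 30 or 50%.

At 70% confluence, the edges will also be ragged, and some cells will move into spaces behind them. This reduces closure and adds noise, but both arms start alike, so much of the effect cancels in your ratio. Averaging widths along each matched field will help.

Your calculation should therefore give a reasonable estimate of how much the extract slows migration into the gap, perhaps overstating it by several percentage points. Define closure as starting width minus final width, and make sure the controls have closed appreciably but remain open at 24 hours. I would read a substantial reduction as real slowing, and treat one of around 10% or less cautiously.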